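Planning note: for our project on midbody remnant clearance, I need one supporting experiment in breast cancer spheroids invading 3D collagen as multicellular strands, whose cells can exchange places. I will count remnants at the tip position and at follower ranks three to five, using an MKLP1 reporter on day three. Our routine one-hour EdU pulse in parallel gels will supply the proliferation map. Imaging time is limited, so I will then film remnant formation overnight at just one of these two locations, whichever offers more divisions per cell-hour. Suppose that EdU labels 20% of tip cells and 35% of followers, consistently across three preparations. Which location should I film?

We are tempted by the followers, since 35% is 1.75 times 20%. To get from there to divisions per cell-hour, though, we need EdU to label both locations fairly, S phase to last about as long in each, and cells to divide where they replicated their DNA.

Poor reagent penetration is an unlikely explanation, since it should favour the exposed tips, and agreement across three preparations argues against noise. S-phase duration matters more. If it lasted seven hours at the tip and fourteen behind, the tips would have the higher throughput despite their lower labelling. We have no particular evidence for such a large difference, however.

The last assumption is the weakest, because we know these cells exchange places. EdU marks S phase, and division comes hours later. Suppose cells replicate as followers, then tend to take the lead in G2, when they are larger and perhaps pull harder on the collagen. They divide at the tip, and their daughters linger in G1 before falling back. The tip would then be rich in EdU-negative G2, mitotic and G1 cells while hosting more divisions per cell-hour. We would see the same 20% and 35% in every preparation. We don't know that this happens, but a one-hour pulse cannot exclude it, and remnant counts cannot settle it because they also reflect transport and clearance.

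We can get much closer to the event using material we already have. With a DNA counterstain, the parallel gels will show anaphase and telophase figures at each position. These stages are brief and leave little time for swapping, so their frequency is a better proxy for local division rate, although their rarity means pooling many strands.

Choosing followers on EdU alone risks spending our night at the less productive location. We should first score those figures per cell in the existing gels, then film whichever location has the higher frequency, taking followers if the counts cannot separate them because they offer more cells per strand.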